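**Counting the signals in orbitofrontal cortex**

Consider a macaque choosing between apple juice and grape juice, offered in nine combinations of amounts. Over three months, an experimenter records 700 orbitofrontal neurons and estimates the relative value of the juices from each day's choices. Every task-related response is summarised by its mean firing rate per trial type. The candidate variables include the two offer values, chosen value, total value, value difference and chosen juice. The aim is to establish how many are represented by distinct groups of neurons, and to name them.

Begin by pooling sessions with matching trial types and similar relative values. Centre and unit-normalise responses and candidates, mirror the responses, and confirm clustering against category-free simulations. Apply spherical k-means at several cluster counts to obtain U. For each candidate subset, form V by assigning responses to their nearest signed variable. Adjusted mutual information is then

AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]),

where MI denotes mutual information, E[MI] its chance expectation and H entropy.

It is tempting to read the count from the maximum. Yet, with two-cluster solutions set aside, expect a peak near two variables even if about four are encoded. The value variables are correlated, preferences wander between sessions, and the chance correction penalises additions. The first two effects probably merge true clusters. This estimate rests on limited evidence, so test it by simulating known variables under your recording conditions.

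Determine the number independently, extending a regression while each new variable explains at least another 5% of responses. AMI then identifies the best subset of that size.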